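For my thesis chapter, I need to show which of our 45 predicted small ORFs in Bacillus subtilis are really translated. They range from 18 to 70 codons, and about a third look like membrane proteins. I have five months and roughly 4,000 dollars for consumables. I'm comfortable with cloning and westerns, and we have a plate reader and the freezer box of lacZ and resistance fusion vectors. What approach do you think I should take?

I'd use translational lacZ fusions for all 45, then confirm the best by western.

1. Spend two weeks checking published ribosome profiling for likely expression conditions.
2. By month three, integrate fusions at amyE, retaining each native promoter and ribosome binding site. Fuse membrane candidates before the first hydrophobic segment, since exported LacZ is inactive.
3. Assay exponential, stationary and sporulating cultures in the plate reader, with positive and empty-vector controls.
4. Retest positives with start codon mutations, which should abolish the signal.
5. SPA-tag about ten at their native loci, and blot using Tricine gels and 0.2 µm PVDF.

Allow roughly $2,500 for cloning and sequencing and $1,500 for assays. Skip resistance fusions, which are less quantitative, and report negatives as undetected under your conditions.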